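Morphotrap, a membrane-anchored anti-GFP nanobody used to test whether a secreted ligand must disperse, can work for one ligand yet fail to visibly capture another despite a compatible tag. The phenotype then stays normal even when dispersal is required. Reading a normal phenotype alone as evidence that dispersal is unnecessary is unsafe.

Before interpreting the phenotype, image the ligand on the trap tissue with and without the trap, ideally beside a ligand the trap is known to capture. If it accumulates, measure depletion in target cells; if it does not, draw no conclusion about dispersal.

In C. elegans larvae, Morphotrap in body wall muscle does not visibly capture the FGF EGL-17 tagged with the GFP derivative YPET. The cause is unknown, and it could lie in the fusion rather than the ligand. Use the ligand's own receptor as a sink instead, which does not depend on recognition of the tag.

Insert single-copy Pmyo-3>egl-15(5a)::SL2::2x mKate2::PH at a safe harbour, and combine it with endogenous egl-17::mNeonGreen and a marker for the target cells, the sex myoblasts. Keep animals well fed at 20°C. Mount them in 0.1 mmol/l levamisole on 3-5% agarose and image within 1 h. The endogenous signal is barely above background, so use sensitive spinning disk imaging and subtract gut autofluorescence as needed. Score both myoblasts after migration normally ends, when they should centre over the uterine cells and P6.p. Compare their ligand content with no-sink controls at the same stage and position.

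This sink collects EGL-17 on muscle near the source cells, but depletion is partial, so expect only about half the myoblasts to be mispositioned. Even correctly positioned cells contain less ligand, so normal position does not mean normal exposure.

To block dispersal rather than reduce it, tether the endogenous ligand with a transmembrane domain, as in egl-17::mNG::nlg-1TM. This disrupts migration in essentially all sex myoblasts. Because tethering modifies the ligand, include an activity control: in otherwise wild-type animals, express the tethered form in muscles that touch the myoblasts, where it disrupts migration as free ligand does.

These outcomes apply to EGL-17 during sex myoblast migration, with one trap construct and one receptor construct in body wall muscle. Morphotrap remains valid for worm Wnt/EGL-20. Other tags, trap tissues and receptor sinks are untested for EGL-17, so assume neither success nor failure. By default, verify capture and depletion directly for every new pairing of ligand and trap before interpreting its phenotype.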